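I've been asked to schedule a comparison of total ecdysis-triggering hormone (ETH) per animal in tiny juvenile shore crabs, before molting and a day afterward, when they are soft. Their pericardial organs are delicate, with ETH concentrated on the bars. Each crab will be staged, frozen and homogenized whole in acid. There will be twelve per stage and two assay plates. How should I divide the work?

A localized hormone and stages that differ in fragility make me think of selective loss. Vesicle workers can lose almost all their signal in a cleanup spin, probably because the vesicles themselves aren't recovered. With dissected crab organs, leaving the bars behind can mimic about 95% ETH depletion, and an evenly distributed reference peptide misses it because it doesn't share ETH's location.

But that requires a step that separates the bars from the sample. These crabs go into the homogenizer entire, so even a torn bar ends up in the extract. I have no organ completeness to score and no exclusions to budget for.

I'll keep twelve animals per stage, extract them in mixed batches, put six from each stage on each plate with its own standard curve, and report ETH per animal.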